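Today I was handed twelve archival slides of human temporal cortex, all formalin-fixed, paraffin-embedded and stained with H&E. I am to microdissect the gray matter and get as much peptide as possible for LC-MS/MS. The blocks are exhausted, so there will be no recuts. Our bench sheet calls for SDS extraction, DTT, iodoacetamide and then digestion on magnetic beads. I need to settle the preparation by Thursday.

The stain changes my order of work. Reducing and alkylating directly in H&E lysate could cost up to 80% of the peptides, probably because of eosin, and later washes won't reliably rescue them. I'll extract without DTT or iodoacetamide, bind the proteins to SP3 beads in 70% acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Only then will I reduce, alkylate and digest in ammonium bicarbonate. That should restore roughly unstained yields. The evidence is limited, so I'll first compare both orders on spare stained and unstained cortex, measuring peptides fluorometrically.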